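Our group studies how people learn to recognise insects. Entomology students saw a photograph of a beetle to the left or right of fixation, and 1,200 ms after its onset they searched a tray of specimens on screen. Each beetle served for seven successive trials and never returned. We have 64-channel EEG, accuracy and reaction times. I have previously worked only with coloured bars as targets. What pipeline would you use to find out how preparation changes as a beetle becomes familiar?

The most important decision is what to call the late activity. Simple shapes yield a late positive component (LPC) that falls with repetition. Photographs can instead yield a frontocentral negative slow wave in the same interval. As that wave weakens, voltage goes up, so an LPC label would suggest your students work harder as they improve. Parietal electrodes alone could miss it.

1. Reference to averaged mastoids and subtract a 200 ms pre-cue baseline. Combine left and right targets. Keep any bar data apart, because opposing trends can cancel.

2. Before testing, average all seven presentations, view Fz, Cz and Pz individually, and map 475–700 ms. Centroparietal positivity favours an LPC, while sustained frontocentral negativity favours a slow wave. Weigh the map as well as the sign, which depends on the reference.

3. For a slow wave, extract signed mean Cz voltage over 475–700 ms per student and presentation. Do not pick positive peaks or rectify.

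4. Give the novelty-related N2 (200–250 ms, Cz) and familiarity-related N400 (350–450 ms, sites from the collapsed map) their own scores. Both tend to be most negative for a new target.

5. Run a Greenhouse–Geisser-corrected ANOVA on presentation, leaving the first two unpooled. Subtract the first from the mean of the rest. A positive value indicates a reduced slow wave. If its map and repetition pattern match the N400's, it may reflect lingering familiarity.

6. Compare memory claims with performance and contralateral delay activity, which should decline. Compute contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. Leave out 200–300 ms, where the N2pc grows after first viewing. The frontal P170 may stay flat, so do not depend on it to show long-term storage.

The supporting evidence is slim, and nobody has isolated why photographs differ. Let your own maps decide the label, and avoid treating the wave as pure effort.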